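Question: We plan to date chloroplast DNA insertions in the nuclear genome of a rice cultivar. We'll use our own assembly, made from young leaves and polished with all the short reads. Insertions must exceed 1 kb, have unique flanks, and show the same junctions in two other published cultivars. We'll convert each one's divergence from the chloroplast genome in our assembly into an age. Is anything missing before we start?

Best answer: Your filters all concern size and position, while the measurement comes from an interior that resembles a much higher-copy molecule in the same extract. Software that settles each base by weight of evidence may give that molecule's reads the final say, leaving a well-placed sequence with the wrong contents.

Leaves are full of chloroplast DNA. If its reads have influenced your insertions, those will look too similar to the chloroplast genome, and you could infer a burst of recent transfer that never took place. Matching junctions in other cultivars would not expose this.

The precedent is mitochondrial insertions in pigs, where an assembly occasionally gives 98% identity for a locus that is otherwise about 90%, making it seem around five times too young. Overwriting is the probable cause, though unproven, and neither its frequency nor its size can be assumed for rice.

So extend your cultivar comparison from presence to identity. Provided those genomes were assembled independently, extract each full insertion by its flanks and align all copies to a single chloroplast reference. Sound copies should give almost the same value. Where one is several points higher, rebuild it from raw long reads or amplicons anchored in the nuclear flanks, and assign no age until the sequence is corroborated.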